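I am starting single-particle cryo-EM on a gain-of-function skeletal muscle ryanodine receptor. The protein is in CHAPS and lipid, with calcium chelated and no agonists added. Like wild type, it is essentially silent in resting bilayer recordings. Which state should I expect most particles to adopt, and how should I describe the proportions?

Particle populations arise from the channel's own energetics plus the push of its surroundings. CHAPS with lipid can push toward opening, so a sensitized mutant may freeze mostly open while wild type stays closed. Resting recordings conceal this difference. Compare both in bilayers with 2 mM ATP at 40 nM free calcium, and prepare for an open majority if the mutant is much more active. Not every mutant does this, so run a pilot. Describe its proportions only relative to identically prepared wild type, never as physiological open probabilities.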